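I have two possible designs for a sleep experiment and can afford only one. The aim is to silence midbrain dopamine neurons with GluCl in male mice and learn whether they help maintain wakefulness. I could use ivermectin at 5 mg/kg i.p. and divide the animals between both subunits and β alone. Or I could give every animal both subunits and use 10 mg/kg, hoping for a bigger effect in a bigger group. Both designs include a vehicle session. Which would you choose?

Choose 5 mg/kg with the β-only group. At 10 mg/kg, ivermectin keeps male DAT-Cre mice awake more and reduces their NREM and REM sleep even when they have no working channel. If silencing reduces waking, the drug would push the other way and could conceal it. Adding more channel-expressing mice would only measure that mixture more precisely.

The lower dose is sufficient in DAT-Cre males with optGluCl in the ventral tegmental area. Given at lights-on, it reduces dark-phase waking on days two to four, while β-only animals show no detectable sleep change over 48 hours. If your line or construct differs, confirm the dose in your own preparation.

Screen the β-only mice first, with EEG/EMG running from 24 hours before dosing. In the main experiment, give everyone vehicle and later ivermectin, in the same volume and at the same hour. Follow both groups for four days each time, since two quiet days in controls would leave part of the phenotype unchecked. Report how much the drug response differs between groups, and make the group × treatment interaction your primary test.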